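Golgi-Cox staining is meant to reveal the shapes of neurons by soaking brain tissue in metal salts for weeks. Warmth speeds diffusion, but unfixed, thawed human brain digests itself when warm, probably before the stain arrives. Far fewer neurons appear than when the jar is kept in ice water.

The difficulty is general, since a condition chosen to help one process is available to every other process in the vessel.

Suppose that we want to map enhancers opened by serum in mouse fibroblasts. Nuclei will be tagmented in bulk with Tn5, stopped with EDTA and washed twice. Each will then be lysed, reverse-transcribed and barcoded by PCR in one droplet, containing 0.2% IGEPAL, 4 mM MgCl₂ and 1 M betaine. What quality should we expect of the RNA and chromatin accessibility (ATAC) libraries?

Material from one reaction is here incubated under conditions chosen for another. Anything still active can go on altering it, so that later products dilute the original record.

Magnesium corresponds to the warmth in the staining jar. At 4 mM it recovers more RNA than at 2 mM, but lowers the ATAC fraction of reads in peaks (FRiP). Probably it revives Tn5 that survived washing, which cuts DNA released by lysis, while leftover adapters prime unwanted amplification. Expect good RNA and a background that could hide weak enhancers.

Ice is no remedy here, because reverse transcription needs warmth. Keep 4 mM MgCl₂, and supplement the master mix to give droplet concentrations of 1 µM unamplifiable decoy duplex, to occupy Tn5, and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter. These restore FRiP to near its 2 mM value without costing RNA. Confirm both measures against unsupplemented 2 and 4 mM runs at matched depth.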